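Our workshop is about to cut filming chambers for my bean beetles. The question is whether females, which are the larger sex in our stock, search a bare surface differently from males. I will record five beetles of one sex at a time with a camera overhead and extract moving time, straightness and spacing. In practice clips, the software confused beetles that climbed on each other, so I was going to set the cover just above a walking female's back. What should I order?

Order spacers for two heights, both with clear headroom, and pilot each sex at both before committing. A cover that permits walking may still change it, especially in the larger sex, creating a false sex difference. That concern comes from fruit flies, so the right clearance for beetles needs checking.

Film independent groups of five under matching light, taking each video's average as one observation. Such averages usually tolerate confused identities within one sex, which removes your reason for a tight cover. Hand-correct a few clips to make sure.

Split the floor where the occupancy peak along the wall ends, and analyse both zones, because overall values can mask central effects. For each sex and metric, compute d = (low-cover mean − high-cover mean) / the larger standard deviation. Regress female d on male d, treating locomotor and social metrics separately. A slope far from one suggests unequal sensitivity. Look at the magnitudes too, with 0.2 counting as small and 0.8 as large. If either sex shifts appreciably, prefer the higher cover and check for parallax.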